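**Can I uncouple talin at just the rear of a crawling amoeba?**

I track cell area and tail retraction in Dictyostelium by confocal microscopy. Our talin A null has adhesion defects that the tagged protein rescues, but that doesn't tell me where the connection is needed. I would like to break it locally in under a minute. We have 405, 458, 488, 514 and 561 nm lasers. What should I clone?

**Best answer**

Make two chains, split at an insertion-tolerant site: N-terminal fragment–mCherry–AsLOV2(V416L) and Zdk2–YPet–C-terminal fragment. Although noncovalent, AsLOV2-Zdk2 withstands around 10 pN for minutes in the dark. V416L matters because its slow rebinding limits reconnection between flashes. Wild type disrupts less reliably, and I427T rebinds too fast.

Your 405 nm laser makes PhoCl or PhoCl2c tempting, but don't bank on tension pulling either apart quickly. You could damage the tail with light and mistake that for release.

First check that the two chains rescue your null in darkness and that neither does alone. Image with 514 and 561 nm, leaving 488 nm off. Pulse the rear repeatedly at 458 nm, starting around 3 mW/cm² with four scan iterations, and watch for color separation and area changes. Pulse more often if necessary, provided an identically treated insensitive control (C450A/L514K/G528A/L531E/N538E) stays unaffected.

The approach rests on just two proteins in cultured cells, so validate your own split site. Before trusting a negative result, try another position and applied stress.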